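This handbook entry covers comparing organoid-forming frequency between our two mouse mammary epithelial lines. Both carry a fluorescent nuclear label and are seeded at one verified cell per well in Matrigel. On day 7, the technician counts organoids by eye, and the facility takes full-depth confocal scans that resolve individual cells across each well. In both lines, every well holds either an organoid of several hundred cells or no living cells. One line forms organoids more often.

1. Consider whether small clones could be hiding. When a population makes clones too small to see, inspection understates its progenitor frequency, and all wells need replating into a colony assay. Here the negative wells contain nothing alive, so replating them would recover nothing.
2. Divide organoid-bearing wells by seeded wells for each line, because the visual count captures every surviving clone.
3. Compare the proportions across independent experiments, since cultures vary between runs.
4. Report the difference in organoid-forming frequency as measured, because unequal visibility cannot explain it.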